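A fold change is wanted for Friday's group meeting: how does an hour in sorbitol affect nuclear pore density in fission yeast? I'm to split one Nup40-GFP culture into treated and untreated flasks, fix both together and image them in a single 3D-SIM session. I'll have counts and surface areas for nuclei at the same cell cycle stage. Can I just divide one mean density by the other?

Trouble comes when the two groups carry different tagged nucleoporins, because the resulting count offset can masquerade as a treatment response. Comparing across experiments would also call for referring each result to its own control.

My two flasks share one marker and one experiment. Scaling every density to the untreated mean would divide the top and bottom of my ratio by the same number, leaving it unchanged. I'll divide the mean treated density by the mean untreated density and present that as this experiment's fold change in detected pore density.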